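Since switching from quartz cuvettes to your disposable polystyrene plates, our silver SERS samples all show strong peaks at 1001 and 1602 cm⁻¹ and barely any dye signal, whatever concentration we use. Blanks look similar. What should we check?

Those peaks are from polystyrene, so check your focus first. The laser is almost certainly sampling the plate, which explains why the blanks look the same. An empty well will confirm it, and should also show bands near 620 and 1031 cm⁻¹.

If you measure from above, fill the wells more deeply, about 250 to 300 µL in a standard 96-well plate, centre the beam and focus just below the liquid surface. Using a strong dye sample, step the height until the dye signal is greatest relative to 1001 cm⁻¹. A higher numerical aperture or tighter confocal aperture also helps reject the plastic. If you measure from below, the beam passes through polystyrene, so focus further into the liquid or read from above.

If the plastic peaks fade but the dye stays weak, mix a sample in your quartz cuvette, measure it, and transfer it straight to a well. A good signal there points to poor mixing, settling or dye sticking to the plastic in your plate preparation, so premix and read promptly. A weak signal in both points to the colloid or aggregation step.

If your optics cannot avoid the base, use glass-bottomed plates, or quartz-bottomed ones at 785 nm, where glass can fluoresce. Subtracting the blank is unreliable when the plastic dominates.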